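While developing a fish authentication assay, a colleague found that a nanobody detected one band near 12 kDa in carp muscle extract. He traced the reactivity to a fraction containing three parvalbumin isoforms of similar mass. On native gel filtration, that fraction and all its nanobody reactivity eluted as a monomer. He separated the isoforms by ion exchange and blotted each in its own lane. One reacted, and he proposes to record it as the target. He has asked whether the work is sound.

The telling detail is that the reactive material eluted as a monomer while all three isoforms were still together. Crowded candidates deserve extra thought when they also form a complex. Histones H2A and H2B, for example, can overlap on a blot and apparently reunite there, allowing a nanobody to detect the extract while ignoring each purified subunit. Such candidates call for mixed lanes. These parvalbumins remain separate even under native conditions, and one reacts unaided. His choice of one protein per lane was right, and he needs only the ordinary checks before filing the result.

First, he should confirm the identity and purity of each preparation. SDS gels distinguish these isoforms poorly, so intact mass measurement or isoelectric focusing is a better way to detect carryover between ion-exchange peaks.

Second, the blot kept for the record should carry a ladder, muscle extract and equal amounts of the three isoforms. About 0.5 µg each is a sensible start, adjusted to resemble the parvalbumin staining in the extract. He should use the running and transfer conditions that first revealed the band.

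Third, he should photograph the Ponceau stain before blocking. Small proteins can pass through a membrane, and a negative lane is informative only if its protein was retained.

Fourth, he should probe one membrane with the nanobody and expose a duplicate to the detection reagents only. The reactive isoform should line up with the extract band, and the duplicate should show nothing at that position. A longer exposure will reveal any weak recognition of the other two isoforms.

With those checks satisfied, he can report that the isoform is sufficient for binding and is the preferred target among the three under western conditions. Mixtures and partner overlays would add nothing to that assignment. He can move on to testing the other fish species that his assay must distinguish.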